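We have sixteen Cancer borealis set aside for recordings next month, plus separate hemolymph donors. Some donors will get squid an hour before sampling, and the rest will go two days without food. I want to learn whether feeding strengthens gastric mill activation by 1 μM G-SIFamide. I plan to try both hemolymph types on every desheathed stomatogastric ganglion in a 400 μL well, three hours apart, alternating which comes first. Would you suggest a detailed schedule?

A counterbalanced crossover is the customary choice, but here the first peptide application in hemolymph largely abolishes the next gastric mill response. Three hours of washing will not restore it, although the peptide will still quicken the pyloric rhythm. Alternating the order only dilutes the feeding effect.

Instead, randomize eight ganglia to each hemolymph type and expose each once.

Cut the descending inputs and wait 30 minutes. Incubate in saline, then saline with 1 μM peptide, for 15 minutes each; this dose does not detectably desensitize. Superfuse saline for 60–90 minutes. Give fresh, chilled hemolymph for 15 minutes, followed directly by 15 minutes of that hemolymph with newly added 1 μM peptide. Exchange the well three times per change, treating controls identically because static wells warm.

Drop the opening minute and grade four 200-second stretches as rhythmic, irregular, or nonrhythmic. Rely on inferior cardiac bursts of one second or longer with pyloric interruptions and coordinated gastric activity, even without strict lateral and dorsal gastric alternation. Compare rhythmic fractions and long-burst counts with ganglia as replicates, since most in either group will respond at least briefly.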